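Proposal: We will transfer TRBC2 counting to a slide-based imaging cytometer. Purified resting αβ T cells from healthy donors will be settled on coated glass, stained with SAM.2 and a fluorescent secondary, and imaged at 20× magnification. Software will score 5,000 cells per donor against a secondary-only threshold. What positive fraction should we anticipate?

Review: This cutoff is defined entirely by a blank. A blank limits false positives but says nothing about real targets too faint to exceed it, so weak labelling yields a low count with perfect-looking controls.

Biology predicts roughly 60%, but you may see less and mistake uneven detection for donor differences. SAM.2 can undercount in flow cytometry, although not all laboratories agree. Whether it does on slides needs checking.

Treat anti-TRBC2 clones as different assays, and validate yours by dual staining. Add conjugated JOVI.1 for TRBC1, ensuring that the secondary doesn't recognise it. Several donors should each show two distinct populations, with only a few percent of cells unlabelled. If many stay dark while TRBC1 is clear, try JX1.1 or KFNM. Reserve TRBC1-negative estimates as a fallback for healthy cells with two clean peaks, and keep dark cells in the denominator, because counting only single positives leaves the result biased.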